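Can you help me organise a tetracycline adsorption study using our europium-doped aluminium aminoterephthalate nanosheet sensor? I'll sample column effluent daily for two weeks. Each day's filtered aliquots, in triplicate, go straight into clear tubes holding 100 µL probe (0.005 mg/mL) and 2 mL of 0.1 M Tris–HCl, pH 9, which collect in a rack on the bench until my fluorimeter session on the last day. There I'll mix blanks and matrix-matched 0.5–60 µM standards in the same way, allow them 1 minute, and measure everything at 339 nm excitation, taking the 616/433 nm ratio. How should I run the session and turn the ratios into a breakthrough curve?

The one-minute development time deserves a brief check. Binding to exposed europium on thin sheets should be fast, and any small lag cancels when samples and standards are read at the same age. Here, however, the standards will be one minute old and the samples up to two weeks old.

During that wait, tetracycline will sit at pH 9, at room temperature, in light and air. It undergoes oxidation, photolysis and alkaline rearrangement on a scale of hours to days, so substantial loss of europium sensitisation is likely. The dilute probe will age too, since prolonged exposure to alkaline buffer can hydrolyse the framework, releasing europium and fluorescent aminoterephthalate. Both wavelengths can therefore change, and fresh matrix-matched standards correct neither.

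Older tubes will most likely read too low. Because tube age follows sampling order, breakthrough would look later and sharper, capacity would be overstated, and even a constant effluent concentration could resemble a rising curve.

The storage plan must therefore change. Each day's filtered effluent should be frozen in the dark without probe or Tris, ideally at −80°C, alongside influent and a known spike to check recovery. On the last day, aliquots should be thawed and mixed with fresh probe and buffer in staggered order, with every sample, blank and standard read at one minute. The ratios can then be converted using the calibration, diluting any above range with blank matrix. Plotting C/C₀ against cumulative volume gives the curve, with breakthrough at a preset threshold such as 0.05. Integrating (C₀ − C) over volume and dividing by adsorbent mass gives the uptake.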